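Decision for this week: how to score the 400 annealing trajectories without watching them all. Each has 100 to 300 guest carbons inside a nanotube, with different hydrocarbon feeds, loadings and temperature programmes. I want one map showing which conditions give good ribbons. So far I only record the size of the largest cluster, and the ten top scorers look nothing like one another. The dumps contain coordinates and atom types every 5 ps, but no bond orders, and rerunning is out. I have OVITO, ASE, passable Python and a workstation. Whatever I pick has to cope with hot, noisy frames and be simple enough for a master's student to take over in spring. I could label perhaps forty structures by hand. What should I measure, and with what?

I would turn each structure into a carbon bond network and score ribbon yield, the fraction of guest carbons in ribbon-like patches of fused hexagons. Largest cluster size rewards anything connected, so chains, cages and amorphous plugs all do well. ASE and NetworkX are enough, with OVITO for checking.

Remove the host tube and take the last ten frames of each run. Count carbons as bonded if they lie within about 1.85 Å in at least eight, respecting periodic boundaries. This filters thermal noise without needing bond orders. Find rings of up to eight atoms with NetworkX's chordless_cycles and its length bound, then group hexagons sharing an edge into patches.

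As starting thresholds, call a patch a ribbon if it has at least six hexagons, is at least twice as long as it is wide, and belongs to a fragment whose rings are at least 80% hexagons. The main impostor is an inner nanotube, so also require open edges along its length. In 5 Å axial slices, a ribbon has edge carbons, with only two carbon neighbours, throughout, whereas a tube has them mainly at its ends. Unwrap fragments before measuring their shape. Also record their atoms' mean distance from the best-fit plane and the bound hydrogens per carbon. These help explain poor scores, since too much retained hydrogen blocks fusion, while too little leaves bare edges that tend to curl and close.

Label forty structures spanning the scores and conditions, including your current top ten, as ribbon, tube or cage, disordered, or small fragments. Tune the thresholds on 25 and test on the other 15. If the rules fail, try a shallow decision tree on the same measurements. SOAP descriptors with clustering are worthwhile only if you keep finding shapes outside those classes.

Plot mean yield against loading and temperature programme, with one panel per feed and the replicate count in each cell. Check that the best region survives cutoffs of 1.75 and 1.95 Å. For the handover, keep one script that writes a CSV row and a thumbnail per run, since a contact sheet sorted by score exposes mistakes in minutes.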